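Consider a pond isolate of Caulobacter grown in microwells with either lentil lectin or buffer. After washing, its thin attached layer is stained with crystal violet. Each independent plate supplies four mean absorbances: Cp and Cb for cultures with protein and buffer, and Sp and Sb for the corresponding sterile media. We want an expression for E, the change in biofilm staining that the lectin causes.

Subtract the same blank, Sb, from both cultures, giving D = Cp − Cb, and report the interference I = Sp − Sb separately. To see why, let B be untreated biofilm staining and f the fraction of interference persisting with bacteria. Then Cb = Sb + B and Cp = Sb + B + E + fI, so E = D − fI. Separate blanks yield D − I = E − (1 − f)I. Because protein can stain more without bacteria, f can fall below one, making an inactive lectin appear inhibitory. For f between zero and one, E lies between D − I and D, apart from sampling error.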